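Read hastily, an ion-conductance micrograph can make a lipid film seem much too thick. The instrument traces height with a hovering pipette, which rides closer to strongly charged surfaces. A charged support therefore looks too low, and a weakly charged film on it gains thickness that it doesn't have.

In calcium imaging, an estimate of how strongly neural activity propagates falls when few neurons are recorded. Animals with fewer visible cells can then seem to have different brain dynamics. In each case, a side difference between samples is reported as the difference of interest.

**Exercise**

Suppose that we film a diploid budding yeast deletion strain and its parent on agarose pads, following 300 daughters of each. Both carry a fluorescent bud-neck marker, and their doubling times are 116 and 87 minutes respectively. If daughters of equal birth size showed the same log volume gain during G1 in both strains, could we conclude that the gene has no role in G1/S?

**Solution**

The comparison rests on a number with two inputs, and the strains are unequal in the one that we aren't asking about. Such an imbalance shifts the result, and can erase a true difference as easily as create a false one.

Log gain is specific growth rate multiplied by G1 duration. Duration corresponds to true thickness or propagation, and growth rate to charge or neuron count. The mutant grows three quarters as fast, so equal gain implies a G1 about a third longer. We would be dismissing a gene that may promote G1/S.

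Slowness alone shouldn't cause that wait. Between doubling times of 86 and 124 minutes, wild-type daughters born equally large have nearly equal G1 durations, so minutes are the proper score. Divide the shared birth sizes into ten bins, and average the mutant-minus-parent differences in median duration. Then film the parent on a carbon source giving roughly 116-minute doubling. Its curve of duration against birth size should stay put, with the mutant's lying above it.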